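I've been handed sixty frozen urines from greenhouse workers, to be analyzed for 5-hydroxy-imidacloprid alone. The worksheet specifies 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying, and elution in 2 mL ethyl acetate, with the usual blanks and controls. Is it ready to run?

I'll be keeping one fraction and treating it as the whole, which misleads whenever much of the target ends up elsewhere. Biochemists who collect only a digested complex's main gradient peak can overlook a labeled fragment left near the top.

My equivalent would be analyte that never reaches the eluate, making exposure read low. This very procedure loses roughly nine-tenths of 4′-hydroxy-3-phenoxybenzoic acid, perhaps by binding it too firmly, which is why new analytes need a sorbent comparison.

But my only target is a polar neutral known to come through these exact conditions essentially complete. Bond Elut Plexa, which rescues the phenolic acid, would lose most of mine. I'll run the worksheet as written.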